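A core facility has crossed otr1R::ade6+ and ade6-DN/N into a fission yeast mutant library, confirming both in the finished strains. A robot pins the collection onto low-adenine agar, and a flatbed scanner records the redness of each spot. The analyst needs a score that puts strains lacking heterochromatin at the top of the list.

The ade6-DN/N allele sets the target. Redness reflects accumulated pigment, which depends on the endogenous allele as well as reporter silencing. Complete heterochromatin loss gives near-white with ade6-m210 but pink here. Further whitening therefore implies something else, such as chaperone, transcription or pigment defects, and sorting by lowest redness promotes those.

It follows that you should pin ade6-DN/N clr4∆ on every plate and calculate score = |spot redness − mean clr4∆ redness|, ranking the smallest first. Findings differ among laboratories, so check that your control scans pink, and confirm hits by H3K9me2 ChIP.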